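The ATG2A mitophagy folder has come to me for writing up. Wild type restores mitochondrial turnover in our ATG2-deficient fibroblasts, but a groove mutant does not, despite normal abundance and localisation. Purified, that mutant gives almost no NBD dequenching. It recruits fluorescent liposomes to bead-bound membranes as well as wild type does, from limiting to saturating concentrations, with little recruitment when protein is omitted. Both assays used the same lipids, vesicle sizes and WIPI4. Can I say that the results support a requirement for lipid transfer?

I would hesitate if the mutant's ability to tether membranes were impaired or unknown. Failed rescue could then reflect a failure to hold two membranes together, and normal localisation wouldn't exclude that. There is a brief, unquantified in vitro report of such defects in ATG2A transfer mutants.

Here, though, the liposome recruitment experiment is a direct measurement of tethering, and our exact mutant behaves like wild type. It does so at limiting concentrations, so saturation isn't hiding a weakness. Recruitment depends on added protein, and the conditions match those used for transfer. I can read the rescue in the ordinary way and get on with the figure.

First, I'll show mitochondrial turnover in the deficient cells beside the two complemented lines. That establishes that ATG2A corrects the defect and that the mutant cannot.

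Second, I'll add the blot and images, so readers can see that the mutant is made and reaches the right place.

Third, I'll plot liposome recruitment against concentration for both proteins, with the protein-free background on the same axes.

Fourth, I'll plot the transfer curves, dividing each NBD reading by that sample's fluorescence after detergent solubilisation. The legend will give the lipids, vesicle sizes and WIPI4 concentration. Since the proteins tether equally well, I can attribute the difference between these curves to lipid movement.

Finally, I'll write the conclusion: "The mutant retained membrane tethering but neither transferred lipid efficiently nor restored mitochondrial turnover. These results support a requirement for ATG2A-mediated lipid transfer in mitophagy in these cells."

So the answer is yes. I need no further experiment for this claim and no caveat about tethering, and the draft can go round once the panels are assembled.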